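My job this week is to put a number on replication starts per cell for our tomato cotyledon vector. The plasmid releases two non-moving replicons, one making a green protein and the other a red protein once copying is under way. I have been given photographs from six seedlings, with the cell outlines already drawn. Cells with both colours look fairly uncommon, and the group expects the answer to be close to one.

Scarce doubles could mean few founders or lopsided founding, and their frequency alone cannot tell me which. One plasmid delivers both colours equally, but either might still supply only a small minority of founders. Assuming even shares could cost me half the true value.

So I will tally three classes per seedling: green alone (G), red alone (R) and both (B). Treating founders as independent and Poisson, I get the mean from λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ gives green's share, which I will report beside it.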